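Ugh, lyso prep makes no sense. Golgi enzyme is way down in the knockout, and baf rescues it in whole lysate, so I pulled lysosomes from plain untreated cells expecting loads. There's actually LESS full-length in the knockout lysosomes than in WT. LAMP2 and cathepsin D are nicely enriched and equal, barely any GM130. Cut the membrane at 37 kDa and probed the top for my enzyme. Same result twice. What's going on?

Most likely the enzyme reaches the knockout lysosomes and is destroyed too quickly to accumulate. Untreated lysosomes show only what hasn't been digested yet, which can be less than in WT, and your cut removed any fragments below 37 kDa. Your markers suggest the prep itself is fine.

1. Test rapid digestion first. Treat WT and knockout with 100 µM leupeptin plus 10 µg/ml each of E64d and pepstatin for 24 hours, then isolate lysosomes alongside untreated controls. Run a gradient gel, probe the whole membrane with long exposures, and normalise to LAMP2. A larger gain in knockout lysosomes supports increased delivery. Leave baf out, because prolonged treatment can rescue the enzyme in the Golgi, apparently by blocking its exit.
2. The WT band may be normal turnover or slight Golgi carryover, which would track total enzyme abundance. GM130 is a cis marker, so also blot a resident from your enzyme's own cisternae, and compare each fraction with its input.
3. If protease inhibitors don't rescue it, delivery is still possible, as they don't work equally well in every line. But baf may also be blocking shedding, so blot concentrated conditioned medium for released enzyme.

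If you kept the bottom strips, probe them today, ideally for the cytosolic tail or a tag on it. Luminal digestion can leave small membrane stubs that a luminal antibody misses. Fragments would be encouraging, though their absence wouldn't exclude complete digestion. Also stain untreated and protease-inhibited cells for your enzyme inside LAMP2-positive compartments.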